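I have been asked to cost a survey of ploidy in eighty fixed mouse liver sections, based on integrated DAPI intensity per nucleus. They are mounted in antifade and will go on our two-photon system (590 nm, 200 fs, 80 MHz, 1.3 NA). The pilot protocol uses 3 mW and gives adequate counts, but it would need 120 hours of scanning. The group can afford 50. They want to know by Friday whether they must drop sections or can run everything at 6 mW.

My answer hangs on how much dye each finished stack costs, because fading during a stack could distort the intensities that I use to assign ploidy.

If I assumed squared signal and cubed bleaching, doubling power would give eightfold fading and twice the dose, and I might tell them to drop sections. But I have no grounds for a cube with DAPI. For fixed, mounted material at these settings, my starting bleaching exponent b should be above 1 and at most 2, with a signal exponent s around 1.7.

With r = 2, fading rises by r^b, or two to four times. Frame number changes by r^(−s), falling about threefold. Dose at equal counts changes by r^(b−s), or about 0.6–1.2 times. So I can hope for roughly 40 scanning hours with much the same bleaching. I will plan on 1.2. I would be warier above 7 mW, where saturation eats into the gain.

The support for that range is slim, and the dose is only arithmetic, so I need a calibration before quoting.

I will take spare liver sections in the survey's mountant and measure signal per frame, S, against power at the specimen. I will fit s on logarithmic axes below any flattening, then revisit low power to see whether signal recovers (saturation) or stays down (bleaching).

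Next I will record decays on fresh fields at 3, 4.5 and 6 mW, corrected for laser drift. Each gives a rate per frame, k, from the initial slope if it is not exponential. Log k against log power gives b. I will choose the fastest setting with acceptable k/S, estimating exponential loss over N frames as 1 − exp(−kN).

Last, I will compare stacks at matched counts for dimming, nuclear damage and movement of the ploidy peaks. If those hold, all eighty sections stay in. Any change of wavelength, stain, mountant or pulses means recalibrating.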